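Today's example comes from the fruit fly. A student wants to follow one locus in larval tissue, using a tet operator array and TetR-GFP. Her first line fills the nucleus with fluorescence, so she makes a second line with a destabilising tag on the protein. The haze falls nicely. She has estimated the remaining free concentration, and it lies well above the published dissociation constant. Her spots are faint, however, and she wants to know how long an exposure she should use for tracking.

A spot's brightness depends on how fast molecules arrive and how fast they leave, and being destroyed is one way of leaving. We therefore write Kd,app = (koff + kdeg)/kon, using the rate constants for dissociation, degradation and association. Turnover multiplies the apparent Kd by 1 + kdeg/koff. Notice that the slowest dissociators suffer most. Her published constant leaves this out entirely.

Will exposure rescue her? When background shot noise dominates, a spot ten times dimmer needs about a hundred times the exposure for equal signal-to-noise. She should instead express stable TetR-GFP from a weak promoter, which lowers the haze without shortening each molecule's stay.

For LacI in yeast, a degron can cost an order of magnitude in brightness. That evidence is narrow, and the tag might also interfere directly, so she must measure her own ratio. She should image both proteins across expression levels with identical settings and compare spots at equal background. Expect little turnover effect if binding is saturated or dissociation far outpaces degradation. Finally, she should keep the lowest stable expression near saturation.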